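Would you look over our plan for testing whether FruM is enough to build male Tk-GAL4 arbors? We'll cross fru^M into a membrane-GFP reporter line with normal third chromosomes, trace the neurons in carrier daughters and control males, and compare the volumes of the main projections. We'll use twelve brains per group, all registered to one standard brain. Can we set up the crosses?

Differences in overall brain size would be most people's concern, but your registration takes care of those.

I'm more interested in the homolog that comes along with the cross. A sufficiency test examines both alleles of a gene together, even when only one was chosen deliberately, and a weak result may reflect the unchosen one.

Your daughters will inherit wild-type fru opposite fru^M, and such females make only part of the male set of Tk-GAL4 neurons. With fewer cells contributing, projection volumes could come out low, and you might decide that FruM cannot build a male arbor.

Hold the crosses until the reporter line carries the fru^4-40 deficiency. Females that are fru^M/fru^4-40 match males in cell number and gross morphology. They have one FruM-producing copy, just as fru^M/+ females do, but for unknown reasons the two aren't interchangeable. Trace the deficiency females beside +/+, +/fru^4-40 and fru^M/fru^4-40 males, and count cell bodies in each hemibrain before comparing volumes.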